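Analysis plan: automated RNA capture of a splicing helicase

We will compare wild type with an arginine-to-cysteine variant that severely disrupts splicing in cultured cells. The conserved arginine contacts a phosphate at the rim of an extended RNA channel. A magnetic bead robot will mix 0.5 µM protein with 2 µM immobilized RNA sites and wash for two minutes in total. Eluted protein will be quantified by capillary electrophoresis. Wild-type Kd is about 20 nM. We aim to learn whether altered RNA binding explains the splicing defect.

Our working prediction is a variant peak close to wild type or modestly smaller. Inferring a small peak from the splicing defect would ignore both the intact contacts and the high reagent concentrations. Support for this prediction is thin and differs among laboratories, so step 4 will test affinity directly.

1. We will inventory the interface. Losing one exposed backbone contact among many should leave substantial binding. We will lower the prediction if the contact proves buried or base-specific, several contacts are disrupted, the interface is smaller than assumed, the variant misfolds, or binding is marginal in our buffer.

2. We will calculate occupancy as f = [S − sqrt(S² − 4PR)] / (2P), with P total protein, R total sites and S = P + R + Kd. At our concentrations, Kd values of 20 nM, 200 nM and 2 µM give about 99%, 89% and 47% bound. A tenfold defect would barely alter capture, whichever detector reads the eluate.

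3. We will model wash survival as exp(−koff × t), assuming no rebinding. For an illustrative dissociation rate of 0.001 per second, 89% survives 120 seconds. Twice that rate leaves 79%, and ten times leaves 30%. We will not assume that moderate salt causes so large an acceleration.

4. We will normalize each peak to its input and report similar recovery only as retained binding. Affinity comparisons will come from association and dissociation rates measured by biolayer interferometry in the capture buffer.

5. We will examine other functions of the residue. Because an exposed arginine may also contact proteins, we will measure binding to known splicing partners. A serine variant will control for disulfide artifacts from the new cysteine.

Capture data alone will not be used to accept or reject an RNA-binding explanation for the phenotype.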